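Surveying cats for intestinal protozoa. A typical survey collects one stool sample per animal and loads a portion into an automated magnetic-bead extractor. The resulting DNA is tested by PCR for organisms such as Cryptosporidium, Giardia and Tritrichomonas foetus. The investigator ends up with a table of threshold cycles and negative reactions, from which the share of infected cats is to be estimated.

Such tables arise from extracts that may nearly all contain PCR inhibitors, so counting positives can understate prevalence. Before lysis, wash 100 mg of feces in 1 mL of 2:1 chloroform:methanol under a fume hood. Centrifuge, discard both liquids, and extract the solids after drying at 40°C. The solvent removes lipids but little DNA, and may shorten the delay by three to four cycles. Evidence is limited, so confirm on paired aliquots that known positives amplify no later. Keep comparing spiked control DNA in extracts and water, because some inhibition often persists.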